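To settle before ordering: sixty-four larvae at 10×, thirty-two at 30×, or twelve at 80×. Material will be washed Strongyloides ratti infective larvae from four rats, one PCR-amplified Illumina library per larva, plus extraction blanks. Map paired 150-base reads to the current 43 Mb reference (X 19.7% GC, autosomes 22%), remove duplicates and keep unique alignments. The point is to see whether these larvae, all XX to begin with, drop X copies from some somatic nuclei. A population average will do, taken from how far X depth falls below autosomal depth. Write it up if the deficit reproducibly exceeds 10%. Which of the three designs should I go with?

Even at 10×, a 43 Mb genome yields about 1.4 million read pairs per larva, so counting noise in the X-to-autosome ratio is far below 10%. All three designs have enough depth. What matters is whether an X fragment and an autosomal fragment have the same chance of being counted.

An X fragment begins in a tiny larva with very little DNA. After lysis, cleanup and adapter addition, it must pass through many PCR cycles, in which very AT-rich templates tend to be copied less efficiently. The gap between 19.7% and 22% GC looks small, but it lies where recovery can fall steeply. Labs report mixed results on whether such a gap appreciably lowers X depth. As an illustration, a disadvantage of just 1% per cycle over twelve cycles produces an 11% deficit. That would meet your threshold with every X copy present, and it would recur in larvae from all four rats.

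Removing duplicates cannot restore fragments that were never sequenced, and extraction blanks reveal contamination without measuring this bias. At mapping, a fragment from a repeat is discarded, which could depress X further if it has proportionally less unique sequence. Males would also lower X depth, but your larvae all begin XX, so that explanation is excluded. The size of the technical deficit is unknown, and more larvae or more reads would only measure the combined deficit more precisely.

Since a population average will do, you can avoid the single-larva input that makes amplification necessary. I would order none of the three designs. Pool enough washed larvae from each rat to make four PCR-free libraries, and sequence each to about 30×. Because some composition bias can survive without PCR, compare X and autosomal depth in uniquely mappable windows matched for GC. If the deficit still exceeds 10% across the four pools, write it up as X underrepresentation consistent with somatic loss. If it does not, the data would not support loss on the scale you set.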